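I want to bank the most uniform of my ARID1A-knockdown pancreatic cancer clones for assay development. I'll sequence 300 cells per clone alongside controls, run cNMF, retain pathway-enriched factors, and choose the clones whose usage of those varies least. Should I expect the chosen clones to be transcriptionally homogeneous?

Undersampling is the obvious fear, but 300 cells per clone is ample for estimating spread. However, you measure only what passes an entry requirement, so anything real that fails it will look absent. Microscopists who pick the brightest mast cells in living skin can similarly overlook a whole group that is dim for unknown reasons.

Your dim group would be the unenriched factors. A clone could look steady on every named pathway while its cells diverge elsewhere, so you may overestimate its uniformity.

An unannotated factor with weak coexpression can capture that very divergence, probably because cells derepress different genes. Calculate each clone's median distance to its centroid in 30 principal components. Against factors from 30 gene-wise shuffles, test whether usage tracks this dispersion and whether high-usage cells are unusually dissimilar. Don't rely on another line's gene list, which may differ. If depth-matched results and ATAC entropy agree, bank clones low in both usage and dispersion.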